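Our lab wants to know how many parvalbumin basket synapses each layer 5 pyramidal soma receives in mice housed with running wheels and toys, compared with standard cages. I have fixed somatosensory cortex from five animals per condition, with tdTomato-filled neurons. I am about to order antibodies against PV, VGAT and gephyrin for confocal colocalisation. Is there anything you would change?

Add an antibody against GABA-A receptor α1. Count PV/VGAT boutons that have α1 between them and the filled soma, and only then score gephyrin as a separate property. About a fifth to a third of true somatic inhibitory synapses lack detectable gephyrin, so requiring it undercounts, favours large boutons and could make a housing effect on gephyrin look like a change in synapse number. Not every lab finds the same, so check a few gephyrin-negative contacts in your tissue by array tomography or serial electron microscopy.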